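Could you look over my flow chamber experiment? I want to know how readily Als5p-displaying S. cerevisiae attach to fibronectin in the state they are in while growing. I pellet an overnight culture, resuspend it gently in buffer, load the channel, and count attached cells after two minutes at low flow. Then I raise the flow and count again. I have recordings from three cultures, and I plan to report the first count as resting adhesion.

Change the preparation first, because your cells meet force before they reach the channel. Force is thought to cluster Als5p into high-avidity patches, and one spin with gentle resuspension can nearly double initial binding.

1. Grow cells in synthetic medium with 50 mM MES at pH 5.5, and prime the channel with that medium.
2. Read density on an aliquot that you then discard.
3. Swirl the culture lightly and load it slowly through wide tubing, without pelleting or vortexing.
4. Count at a fixed early time and low flow, since flow can also activate cells.
5. Compare untouched cells (U), cells spun and resuspended in the same medium (S), and spun cells also vortexed for one minute at 2,500 rpm (V). Run triplicates from at least two cultures.

Report U as resting adhesion, S/U as the preparation artifact, and V/U as total inducibility. Evidence for the artifact's size is narrow, so rely on your own ratio. Keep a buffer exchange only if rehearsing it with culture medium reproduces U.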